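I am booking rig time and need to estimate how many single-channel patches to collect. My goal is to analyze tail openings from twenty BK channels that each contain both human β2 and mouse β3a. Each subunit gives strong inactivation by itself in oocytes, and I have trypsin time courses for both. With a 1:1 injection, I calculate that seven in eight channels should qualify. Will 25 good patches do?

Probably not with that injection. Seven in eight requires equal incorporation, but an equimolar mix of these cRNAs behaves almost like β2 alone. Neither strong expression on its own nor faster inactivation makes β3a an equal competitor.

Spend your first sessions on macroscopic calibration. Using one oocyte batch and cRNAs made side by side, match β2 to α and supply 4-, 8-, 12- and 24-fold more β3a. For an excess R, the effective β2 share is p = s/(s + R), with a single bias factor s for all groups.

Digest patches completely and express steady current as a fraction f of its final value. Let A = 1 − exp(−t/τ2) and B = 1 − exp(−t/τ3), using your control time constants. Compare global fits of f = [pA + (1 − p)B]^4 for shared channels and f = pA^4 + (1 − p)B^4 for separate populations, adjusting only s.

If sharing fits at every ratio, you need on average 20/[1 − p^4 − (1 − p)^4] usable patches. Start near 1:8 and record at least 40 sweeps each. Mixed channels show immediate, reduced-conductance tail openings at intermediate frequencies.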